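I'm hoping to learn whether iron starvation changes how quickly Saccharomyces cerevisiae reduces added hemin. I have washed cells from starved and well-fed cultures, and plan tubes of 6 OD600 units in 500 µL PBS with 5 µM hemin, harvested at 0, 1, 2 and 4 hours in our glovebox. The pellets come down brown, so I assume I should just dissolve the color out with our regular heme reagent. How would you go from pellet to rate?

Strip each pellet with 600 µL of **10% pyridine in 0.2 M NaOH for only 1–2 minutes**, then immediately spin the cells out at top speed. Regular heme reagent contains 40% pyridine, which makes the ferrous peak keep growing when applied to yeast. Lysis is the likely, unproven explanation. You could mistake reduction in the extract for an effect of starvation. At 10–20%, readings hold fairly steady despite the NaOH. Don't chase leftover color with beads or longer soaking.

Next, move 500 µL of supernatant into 125 µL PBS plus 375 µL of 40% pyridine in 0.2 M NaOH, making 20%. Stay in the glovebox, use freshly deoxygenated reagents, and skip ferricyanide.

Seal 900 µL in a cuvette and check that four scans of 500–600 nm agree over 15 minutes. Then rescan with 10 µL of 0.5 M dithionite in 0.5 M NaOH.

Express the corrected A557 before dithionite as a percentage of that afterward. Your rate is the slope across harvest times, since even time zero can appear roughly 15–20% reduced.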